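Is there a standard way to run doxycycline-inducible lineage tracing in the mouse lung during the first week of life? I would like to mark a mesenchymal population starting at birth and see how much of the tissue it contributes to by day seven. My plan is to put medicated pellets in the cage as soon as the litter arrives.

Newborns don't eat pellets, so you would be dosing only their mother. Bench experience in Pdgfra-rtTA;tetO-cre;Rosa-tdTomato lung mesenchyme is that this labels far fewer cells than also injecting the pups, which can understate a lineage's contribution. Give each pup 100 mg/kg doxycycline intraperitoneally once at birth, and feed the mother 625 mg/kg chow until collection. With another line, first inject half of each of a few litters with drug and half with vehicle, then compare the labeled fraction of driver-expressing cells at P7. Keep injecting unless pellets alone roughly match it.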